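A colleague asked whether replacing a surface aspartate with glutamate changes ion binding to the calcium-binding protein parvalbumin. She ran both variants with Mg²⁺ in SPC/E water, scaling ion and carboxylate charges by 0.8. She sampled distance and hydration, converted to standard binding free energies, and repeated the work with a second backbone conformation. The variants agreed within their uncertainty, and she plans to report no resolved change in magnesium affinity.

Her reading is sound. A shared factor of 0.8 causes trouble when Mg²⁺ is compared with Ca²⁺, because it can underbind calcium and create an apparent magnesium advantage of about 3 kJ/mol. Here the ion in both calculations is Mg²⁺, whose carboxylate binding is described acceptably at 0.8. The protein's usual role in binding calcium does not enter the comparison. She should keep the same factor for both variants, subtract their standard binding free energies, and report the difference with its uncertainty as planned.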